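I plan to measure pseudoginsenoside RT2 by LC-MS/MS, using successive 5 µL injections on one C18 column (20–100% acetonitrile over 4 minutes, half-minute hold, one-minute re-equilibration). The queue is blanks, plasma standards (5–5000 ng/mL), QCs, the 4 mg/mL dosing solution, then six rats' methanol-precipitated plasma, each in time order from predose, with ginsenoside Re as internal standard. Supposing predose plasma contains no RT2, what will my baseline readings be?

The dosing solution is 4,000,000 ng/mL, or 800 times your top standard, and it runs immediately before the first predose sample. Injected undiluted, it puts 20 µg of RT2 through the needle, valve and column. Could enough linger to matter? Even a good carryover of 0.01% corresponds to roughly 400 ng/mL, 80 times your lowest standard, and a half-minute hold won't reliably clear such a load. Re can't correct for this, and your blanks run too early to reveal it.

The residue should fade over successive injections, inflating the first rat's early samples as well. Later predose samples follow the previous rat's final time point, so they should be much cleaner.

Dilute the dosing solution about 2,000-fold, run it last, and put blanks after it and after the top standard.

As queued, expect a false RT2 peak in the first rat's predose, plausibly hundreds of ng/mL or more, with the other baselines falling towards or below the quantification limit. Don't subtract it as a real baseline.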